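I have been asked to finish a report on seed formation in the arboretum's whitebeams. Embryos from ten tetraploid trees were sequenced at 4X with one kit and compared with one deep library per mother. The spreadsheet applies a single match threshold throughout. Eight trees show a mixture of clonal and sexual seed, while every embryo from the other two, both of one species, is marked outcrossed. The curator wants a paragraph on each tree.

Two whole families of one species fail, and neither mother has been sequenced at 4X. They could be sexual, but a genotype that matches itself poorly in shallow libraries would give the same spreadsheet. The common kit and ploidy cannot separate these explanations, so I am changing both families to unclassified.

I will request up to three independent 4X libraries from each of the ten mothers, plus known clonal and sexual controls. Thinning the existing reads would not reproduce library variation. After filtering exactly as for the embryos, I will compare self-match among trees, keeping homozygous and heterozygous sites apart.

If these two mothers sit with the rest, a shared threshold is justified. If they sit down among their embryos, those embryos show no sign of foreign alleles. I would then fit separate fifth-percentile cutoffs, test for a depth effect, allow for the small heterozygous shortfall of real clones, and score again.

So few replicates make a shaky baseline. I will also get embryo-to-endosperm ratios by flow cytometry from this harvest before calling either tree exclusively sexual.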